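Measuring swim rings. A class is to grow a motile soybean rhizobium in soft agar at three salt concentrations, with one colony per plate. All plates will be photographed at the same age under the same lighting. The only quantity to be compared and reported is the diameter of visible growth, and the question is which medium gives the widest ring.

The reported quantity is the visible diameter itself. Clear agar beside a swimming colony can contain millions of viable cells per millilitre, so it needs counting against an uninoculated plate whenever someone intends to call it empty or to state how far cells extend. This exercise makes neither claim, and unseen cells beyond the ring leave its measured width unchanged.

No viable counts are required. Measure two perpendicular diameters per colony, using the same edge criterion throughout, and average them. Compare replicate plates across salt concentrations and report which medium gives the widest visible growth.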